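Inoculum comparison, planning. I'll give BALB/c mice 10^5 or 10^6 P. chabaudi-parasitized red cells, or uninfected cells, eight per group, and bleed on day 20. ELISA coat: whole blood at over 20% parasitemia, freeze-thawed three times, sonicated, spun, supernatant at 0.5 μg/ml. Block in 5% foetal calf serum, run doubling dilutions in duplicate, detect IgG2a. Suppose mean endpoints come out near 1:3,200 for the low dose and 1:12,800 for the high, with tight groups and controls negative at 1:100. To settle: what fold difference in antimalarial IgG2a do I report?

The obvious reading is 12,800 divided by 3,200, a fourfold higher titre after the larger inoculum. That is two doubling dilutions, which tight groups of eight should resolve.

Could some of this be antibody against mouse red cells? The coat contains plenty of host protein, and malaria does induce autoantibodies. The mice given uninfected cells exclude general background and a response to the transferred cells, but they say nothing about autoantibodies provoked by infection.

An endpoint, however, is set mainly by whichever antibodies remain detectable at the greatest dilution. To create this difference, anti-host IgG2a would have to rival the antiparasite response at dilutions around 1:10,000. That is unlikely here. The host material is largely haemoglobin and other soluble self proteins, which are poor immunogens, and the spin removes some of the membrane that carries the main autoantibody targets. By day 20, the mice have also been through a peak of parasitaemia, with heavy exposure to foreign proteins that drive a strong IgG2a response. I would expect autoantibodies to add some signal in the first few wells of both infected groups and to have little effect on the endpoints.

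The straightforward reading holds. I will report an approximately fourfold higher day-20 IgG2a titre against crude P. chabaudi antigen in the 10^6 group, giving geometric mean titres and a confidence interval for their ratio calculated from the log2 endpoints.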